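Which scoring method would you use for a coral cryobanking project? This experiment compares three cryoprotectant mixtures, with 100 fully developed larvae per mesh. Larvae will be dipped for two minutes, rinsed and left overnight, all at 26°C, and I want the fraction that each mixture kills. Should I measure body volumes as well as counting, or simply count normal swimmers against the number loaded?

Best answer: A before-and-after count can mislead when the step in between turns single animals into several living pieces. Your setup resembles one where that seems to happen, since vitrified coral larvae can apparently crack into small, normal-looking swimmers, and their volumes must be compared with controls before the count is called survival.

That cracking, however, is thought to come from cooling the larvae to a glass and warming them again. Yours stay at 26°C throughout, so they never go through that step. A larva that merely shrinks in the mixture still counts once.

Use the simple count. At 24 hours, score normally shaped larvae that swim forward, divide by the 100 loaded, and compare each mixture with untreated larvae from the same batch.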